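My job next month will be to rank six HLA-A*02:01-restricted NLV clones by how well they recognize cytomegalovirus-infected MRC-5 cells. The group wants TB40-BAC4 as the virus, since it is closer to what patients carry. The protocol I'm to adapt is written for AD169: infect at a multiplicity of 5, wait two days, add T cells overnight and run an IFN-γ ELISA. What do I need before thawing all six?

Above all, I need evidence that TB40-BAC4 gives me something to rank. Clones like these can respond well to AD169 and still sit at background when first added two days into a TB40-BAC4 infection. If I simply swap viruses, I could end up ranking noise.

I shouldn't write off pp65 either. The picture varies from lab to lab, and receptor-engineered T cells added along with TB40 make clear IFN-γ. Dose and effectors differ there too, so earlier addition isn't a guaranteed cure. I need a pilot plate with our own materials, and I'll thaw one clone for it.

I'll use one batch of MRC-5 for four kinds of target. Uninfected cells will set the background, peptide-loaded cells will show that the clone works, AD169 will show that it sees processed antigen, and TB40-BAC4 will answer my question. Some fading of the AD169 response at later times is normal.

Each target gets two schedules at the same dose, with T cells going in at infection or at 48 hours. I'll sample each after 24 and 48 hours of co-culture and leave the supernatants undiluted.

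I also want proof that the TB40-BAC4 cells can stimulate a T cell at all. An HLA-C*07:02-restricted IE-1 CRV clone still recognizes them, so it goes in parallel wells. MRC-5 carries that allotype, and I mustn't swap in a C*07:01 line. Treating the targets with 300 U/mL IFN-γ for the 72 hours before infection takes this control from detectable to unimpaired, though it won't bring back pp65 recognition. I'll wash it off and include wells without T cells to catch carryover.

If only the pp65 response to TB40-BAC4 is missing, my first tries will be longer continuous co-culture, our highest-avidity clone and a changed dose, each separately. The full ranking goes ahead once I have a condition in which TB40-BAC4 itself is clearly recognized.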